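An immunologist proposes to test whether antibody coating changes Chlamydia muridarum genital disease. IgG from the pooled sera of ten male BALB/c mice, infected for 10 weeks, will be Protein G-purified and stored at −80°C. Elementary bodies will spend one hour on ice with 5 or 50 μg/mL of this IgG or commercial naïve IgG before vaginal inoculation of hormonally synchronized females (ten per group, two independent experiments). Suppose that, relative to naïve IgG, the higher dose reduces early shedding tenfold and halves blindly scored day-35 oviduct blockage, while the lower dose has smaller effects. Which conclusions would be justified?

The result would justify concluding that pretreating C. muridarum with IgG from infected males partially protects females in this model, reducing both early shedding and later oviduct blockage, with greater protection at the higher dose. This assumes that the differences hold across both experiments with reasonable confidence intervals. With about twenty mice per condition, the halving of blockage would be a fairly rough estimate.

The effect can be attributed to immune IgG because the control bacteria receive the same concentration of mouse IgG and the same hour on ice. Hormonal synchronization limits variation in susceptibility, blind scoring protects the pathology comparison, and the graded response supports a causal effect.

One might wonder whether Protein G purification, which usually involves acid elution, damaged the antibodies and left the bacteria uncoated. IgG normally tolerates brief acid exposure followed by neutralization, as well as storage at −80°C. More decisively, antibody that no longer bound would behave like naïve IgG and push the groups toward equality. It would not explain a dose-dependent, tenfold fall in shedding. Any partial loss of activity would only mean that the original antibodies were somewhat more potent, so the conclusion stands.

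The experiment does not identify the mechanism. Bound antibody could block attachment or entry into epithelial cells, promote killing by phagocytes, or alter the subsequent immune response. Reduced blockage could simply follow from the smaller early infection, so no separate effect on scarring need be invoked. The finding also applies to bacteria coated before inoculation with this serum pool, and does not measure protection from vaccination or natural sexual transmission.

Within that scope, she can report that coating with 50 μg/mL immune IgG lowers early shedding about tenfold and oviduct blockage by about half, with weaker protection at 5 μg/mL.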